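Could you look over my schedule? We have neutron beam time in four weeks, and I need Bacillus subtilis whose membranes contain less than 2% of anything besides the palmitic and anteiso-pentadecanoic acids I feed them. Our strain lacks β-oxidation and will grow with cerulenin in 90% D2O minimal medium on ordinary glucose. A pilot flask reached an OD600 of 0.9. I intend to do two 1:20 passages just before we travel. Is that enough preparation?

The usual calculation multiplies the dilutions, giving 1/400, or 0.25% native chains, but it counts only the molecules present at the start. It allows nothing for chains made after the drug goes in. Budget five to eight passages for clearance and adaptation. That range rests on little evidence, and residual synthesis is an untested explanation for the delay, so measurement must set your harvest date.

1. Start adapting the strain stepwise to heavy water now.

2. Titrate your cerulenin batch, beginning near 50 µg/mL. Pick a dose that prevents growth without fatty acids and allows it with them. Make it fresh and add it just before each inoculation.

3. Provide each fatty acid at 8 mg/L, carried on 10 g/L fatty-acid-free serum albumin. Dilute 1:20 whenever the OD600 reaches 0.8–1.0.

4. At each transfer, start a companion flask with cerulenin and no fatty acids. If it grows, the block has failed. If it stays clear, slow synthesis is still possible.

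5. Analyze fatty acid methyl esters by GC/MS at every passage. This step matters most, because a thriving culture can still contain native chains. Follow the iso-branched species and anteiso-17:0. In your medium, chains made by the cells are partly deuterated and give broader, earlier peaks than unlabeled ones. Their mass spectra also distinguish them from supplied chains of the same structure.

6. Keep passaging until native chains total less than your 2% limit. If the decline stalls, recheck the cerulenin.

7. Analyze the harvest itself. The cells choose their own ratio of the two acids, so calculate contrast by weighting each chain's labeling by its measured abundance.

Should you have to harvest early without analysis, give the passage count and say that an unknown amount of native fatty acid may remain. Do not claim 99.75% purity.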